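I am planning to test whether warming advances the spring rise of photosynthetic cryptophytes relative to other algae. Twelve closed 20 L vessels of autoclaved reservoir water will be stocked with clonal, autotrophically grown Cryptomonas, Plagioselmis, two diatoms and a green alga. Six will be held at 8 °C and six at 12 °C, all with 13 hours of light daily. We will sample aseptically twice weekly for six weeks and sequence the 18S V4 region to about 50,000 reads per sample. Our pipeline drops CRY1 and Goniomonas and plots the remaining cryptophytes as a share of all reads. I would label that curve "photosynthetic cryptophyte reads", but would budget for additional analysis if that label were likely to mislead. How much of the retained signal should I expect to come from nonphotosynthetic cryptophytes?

My first thought is that dropping CRY1 and Goniomonas does not remove every nonphotosynthetic cryptophyte. Cryptomonas itself includes colorless lineages that have lost photosynthesis, and a genus-level assignment would retain them. In an open reservoir, that could make the label misleading. Here, though, I need a route by which such cells could enter the vessels.

The water is one candidate, but autoclaving kills the resident algae, including their resting stages. Some DNA fragments might survive, but they would be damaged, unable to multiply and swamped by DNA from the growing cultures.

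The inocula are another, but they are clonal and were grown autotrophically, so both cryptophytes demonstrably photosynthesize. Closed vessels and aseptic sampling leave no credible route for a colorless relative to arrive later.

Could the stocked strains change? A heritable loss of photosynthesis would have to arise and spread within six weeks, in cold water with 13 hours of daily light, which is implausible. They might supplement their nutrition with organic matter, but a mixotroph with a working plastid is still photosynthetic.

That leaves the sequencing. Cryptophyte nucleomorphs carry their own 18S genes, but any such reads would still come from the photosynthetic cells. Differences in gene copy number separate read share from cell share, but the label already says reads. Diatoms and a green alga are also readily distinguished from cryptophytes at V4.

I would expect effectively none of the retained signal to come from nonphotosynthetic cryptophytes, and I am very confident of that because the community's membership is set by what is stocked. I would keep the label "photosynthetic cryptophyte reads" and budget nothing for additional analysis.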